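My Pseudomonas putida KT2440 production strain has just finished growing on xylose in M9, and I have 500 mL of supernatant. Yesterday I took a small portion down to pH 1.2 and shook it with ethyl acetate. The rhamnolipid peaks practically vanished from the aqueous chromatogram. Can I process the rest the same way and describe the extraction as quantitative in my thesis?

Set the remainder to pH 3.0 before adding solvent, undoing any excess acid with NaOH. Well below or above that value, an interphase develops between the layers and can withhold half your rhamnolipid or more, even when the aqueous peaks vanish.

Try one aliquot first. Quantify the original supernatant and the ethyl acetate layer, using measured volumes to obtain masses. Write "quantitative" only if organic mass divided by original mass approaches one. The precise optimum is uncertain, so if material still collects at the boundary, test pH 2 to 5 and use whichever recovers most.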